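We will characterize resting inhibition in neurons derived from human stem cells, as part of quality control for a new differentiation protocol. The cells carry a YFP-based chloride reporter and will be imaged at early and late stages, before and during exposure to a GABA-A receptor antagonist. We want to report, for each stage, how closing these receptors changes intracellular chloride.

We will accept that chloride may move in either direction. Closing an inhibitory conductance can depolarize a neuron and promote entry elsewhere, so automatically assigning increases to acidification could misdescribe a batch.

After recording in tetrodotoxin and vehicle, we will add antagonist and measure the settled change. Any increase will trigger two primary checks. We will repeat the exposure in gluconate saline containing about 8 mM chloride, and we will measure the antagonist's voltage effect in current clamp in normal saline. Depolarization together with loss of the increase in gluconate will support voltage-driven entry. An unchanged increase will suggest pH or optical effects. Parallel pH imaging will cover changes caused by the saline itself.

At each stage, gramicidin patches will compare membrane potential with chloride reversal potential. Immature cells whose reversal remains above their voltage cannot gain chloride passively, although blocking efflux could let transporters accumulate it.

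This mechanism has limited direct support and may differ in these cells. We will test it by adding antagonist at a fixed voltage, and confirm findings with a second antagonist.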